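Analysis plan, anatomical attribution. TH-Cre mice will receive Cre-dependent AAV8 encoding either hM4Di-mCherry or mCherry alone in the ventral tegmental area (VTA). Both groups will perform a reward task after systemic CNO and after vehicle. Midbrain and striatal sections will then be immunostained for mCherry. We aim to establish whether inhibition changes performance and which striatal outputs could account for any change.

Projections will be mapped in the mCherry-only group. In this preparation the fusion can stain mainly ventral striatum while unfused mCherry extends further, even with similar midbrain labeling. Because systemic CNO acts at cell bodies, output could also fall in regions with little fusion signal.

We will use several mice per construct, matched for serotype, promoter, titer, injection and expression time. Corresponding sections will be stained in one batch and imaged with identical settings. Dorsal striatal signal will be compared against each animal's counts of labeled VTA and nigral neurons.

Fusion images will be reported as showing detectable receptor. No region will be described as spared without measurements of transmitter release there, in intact mice, with and without systemic CNO.

Should cell populations and axon maps both agree, we will adopt the fusion map. Should the populations differ, attribution will wait until a distinguishable cell-filling reporter has been co-expressed with the receptor. Should mCherry extend further from matching populations, we will list that whole territory as potentially contributing to the behavior.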